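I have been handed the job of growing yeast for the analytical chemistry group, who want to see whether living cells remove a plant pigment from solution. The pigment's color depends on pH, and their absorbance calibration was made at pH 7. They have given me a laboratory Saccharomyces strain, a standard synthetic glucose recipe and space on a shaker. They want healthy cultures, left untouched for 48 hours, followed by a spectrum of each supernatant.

My standard ammonium medium would turn acidic and change the color by itself. I could buffer hard, but even 35 mM or so of citrate-phosphate delays growth badly at pH 7. Pure urea risks sluggish cells and rising pH.

So I will balance the two, with 2.5 g/L each of urea and ammonium sulfate in otherwise ammonium-free medium. Then 16.5 mM Na₂HPO₄ with 1.8 mM citric acid should suffice. I will adjust, filter-sterilize and pilot growth and pH. Half a unit of drift remains possible, so I will match sample pH before reading spectra.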